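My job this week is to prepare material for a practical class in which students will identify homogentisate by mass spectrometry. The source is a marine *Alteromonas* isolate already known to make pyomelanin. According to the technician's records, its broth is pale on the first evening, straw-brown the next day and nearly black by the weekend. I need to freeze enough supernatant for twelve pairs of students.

I should harvest when the broth first starts to brown. The black weekend culture looks richer, but free homogentisate can be mostly gone half a day after colour appears, probably because it oxidizes into products that go on polymerizing. That timing is poorly established outside *Aeromonas*, so I will first sample a pilot flask every 6 h around the onset and check for m/z 167 in negative-ion mode. Then I will harvest the class batch at the best stage, remove the cells, and acidify and freeze it immediately.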